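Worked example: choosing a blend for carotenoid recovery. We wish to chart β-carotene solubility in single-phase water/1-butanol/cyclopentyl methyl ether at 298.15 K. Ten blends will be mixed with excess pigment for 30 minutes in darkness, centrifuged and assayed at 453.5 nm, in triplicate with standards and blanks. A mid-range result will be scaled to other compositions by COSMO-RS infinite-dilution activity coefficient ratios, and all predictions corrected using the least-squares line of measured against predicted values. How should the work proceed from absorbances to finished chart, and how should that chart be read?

If your chart proved wrong despite good standards and blanks, one suspect would be the reference measurement, since every prediction inherits it. However, each prediction is the reference solubility times the reference activity coefficient, divided by the blend's own coefficient. Changing reference multiplies all predictions by one constant, which your least-squares correction absorbs exactly. The finished chart is unaffected.

The controls would also miss incomplete saturation. With excess fine powder vigorously mixed in these fluid solvents, 30 minutes is probably adequate, and any shortfall would have to differ substantially between blends to reorder them. One longer incubation would confirm this.

You can proceed as planned. Dilute the clear supernatants, kept at 298.15 K until sampled, into the solvent used for your standards. Subtract blanks, convert to concentrations and apply the dilution factors. Convert to mole fractions, scale by the activity coefficient ratios, fit measured against predicted values, and apply that line throughout. Plot contours on a ternary diagram within the single-phase region, marking the ten measurements. Expect solubility to rise towards the ether and fall sharply with water. Read the chart as calibrated interpolation, treating differences smaller than the residual scatter as ties and near-zero or extrapolated values as qualitative. It shows dissolving capacity, from which you can shortlist blends for recovery.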